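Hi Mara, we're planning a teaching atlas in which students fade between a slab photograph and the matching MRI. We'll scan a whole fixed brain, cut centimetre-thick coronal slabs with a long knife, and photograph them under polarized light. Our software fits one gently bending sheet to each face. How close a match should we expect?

The single sheet is what catches my eye, because the software has settled how many pieces there are before looking. When a model allows one thing and the data contain two, it favours one or compromises, often without complaint. Geneticists meet this when they fit one population expansion to DNA differences with two peaks: the date follows the dominant peak, and the fit test can still pass.

Your two things are the hemispheres. The fissure opens or closes, and they probably slide front to back as you cut. Expect convincing outlines, but on some slabs the cingulate folds or callosum may change pattern during the fade. Students would mistake a depth error for a difference between MRI and tissue.

Even a perfectly flat stroke can cross the two sides at different MRI depths. Mask each hemisphere in 3D and run the registration once for each. End both runs by moving about 32 control points in all three directions together. Depth displacements can reach about 6.5 mm, so a 3 mm cap is too tight. Blend the results across the midline and, since the support for blending is only visual, check independent landmarks before publishing each plate.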